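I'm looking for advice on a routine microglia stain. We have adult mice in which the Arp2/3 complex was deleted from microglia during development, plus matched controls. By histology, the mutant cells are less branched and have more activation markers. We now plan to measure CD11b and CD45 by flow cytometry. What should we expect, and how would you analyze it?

Most people would gate bright CD11b cells and look for increased CD45. However, your microglia can look reactive yet stay CD45-low, with some losing enough CD11b to escape that gate.

Start instead with live, single CD45-positive cells lacking CD3, CD19, Ly6C and Ly6G. View every CD11b level, using a fluorescence-minus-one control for background. If the CD45-low cells separate into CD11b-high and CD11b-low groups, keep both and report low/(low + high) per mouse. Evidence for this split is narrow, so confirm CD11b loss in sections co-stained for PU.1.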